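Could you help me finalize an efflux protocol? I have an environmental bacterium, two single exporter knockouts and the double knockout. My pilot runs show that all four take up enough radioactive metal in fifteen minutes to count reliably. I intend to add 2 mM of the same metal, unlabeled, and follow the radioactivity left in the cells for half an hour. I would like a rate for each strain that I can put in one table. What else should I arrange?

Settle the chase concentration first. Your 2 mM addition will enter the cells, and a knockout may be unable to keep up. The surplus can inhibit it and dilute its internal tracer, so a stronger chase can release label more slowly.

1. Grow all four strains across a range of metal concentrations and find where growth is halved (IC50). The double knockout could be over a hundred times more sensitive than its parent.

2. Choose several chase doses, starting at roughly a tenth of each strain's IC50. Include one that all four tolerate, and keep a large excess over the tracer. Close to the IC50, expect unchanged or slower label loss, possibly by a third or more.

3. Collect cells for ICP-MS before and after every chase. Only a total metal measurement reveals overload. Parallel cells loaded with an enriched stable isotope, if one exists, give both total metal and retained label.

4. Calculate the fraction of tracer uptake that continues as (Km + L)/(Km + L + U), where Km is the uptake constant, L the tracer concentration and U the chase concentration. If it is substantial, call your rates net rates. Add a parallel 100 µM EDTA chase to suppress uptake without supplying metal.

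5. Fit C(t) = C0 × exp(−kt) and take k × C0 as the initial rate. Also compare k and the fraction retained, including unchased cells, since a fitted C0 above the measured load inflates the rate.

6. Wherever label loss slows and total metal soars, move to a lower dose. Do not infer that total export fell, because tracer flux is total flux multiplied by the labeled fraction of the exportable pool.

Put dose, IC50 and final metal content beside each rate in your table. The slowdown is documented only narrowly, for zinc, and strains with ample export capacity may not show it.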